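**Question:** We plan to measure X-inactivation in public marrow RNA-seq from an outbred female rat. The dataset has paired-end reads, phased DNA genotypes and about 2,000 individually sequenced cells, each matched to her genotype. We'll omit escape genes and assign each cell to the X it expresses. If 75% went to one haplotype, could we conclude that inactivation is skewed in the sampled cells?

**Best answer:** With a derived figure, it pays to ask whether something irrelevant could raise it, since affected samples would then look exceptional. That happens in bulk RNA-seq, where some public rat libraries show unequal alleles on autosomes as well as the X, possibly because they contain mixed material. Their X ratios overstate skew.

For that to happen, a ratio of reads summed over many cells must be standing in for a count of cells. You will have the count itself. Each cell belongs to this rat and casts one vote, according to which X it expresses, however many reads it contributes. There is no bulk ratio for a library-wide imbalance to inflate.

So yes, take the result at face value, and report that about three-quarters of the sampled cells share an active X.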